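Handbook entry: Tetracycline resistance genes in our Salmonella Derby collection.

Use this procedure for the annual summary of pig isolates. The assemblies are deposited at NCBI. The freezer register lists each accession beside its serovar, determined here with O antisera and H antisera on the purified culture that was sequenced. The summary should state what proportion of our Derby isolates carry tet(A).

1. Select Derby isolates from the register. Retyping is needed when names come from a database's precomputed predictions, which may not reproduce and can admit a related serovar. Our names come from agglutination of the sequenced cultures, so use them as recorded.
2. Download the assemblies by accession, because this ties each genome to its bench result.
3. Screen for tet(A) with fixed identity and coverage thresholds, so that all isolates are judged alike.
4. Divide carriers by isolates screened, and report both counts so that readers can judge the precision.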